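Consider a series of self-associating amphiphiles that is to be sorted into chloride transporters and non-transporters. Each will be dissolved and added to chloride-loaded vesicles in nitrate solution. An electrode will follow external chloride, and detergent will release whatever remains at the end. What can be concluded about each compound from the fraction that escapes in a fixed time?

The usual approach reads a flat trace as an inactive molecule, which assumes that the stock solvent is irrelevant. Yet leucine and phenylalanine urea-carboxylates transport across POPC from DMSO and, by report, not from plain water.

Start with what is measured. Fractional efflux is E = (Ct − C0)/(Cfinal − C0), using chloride concentrations at time t, at the start and after lysis. It includes background leakage, so the compound's contribution from solvent s is T(s) = E(compound in s) − E(s alone).

Subtraction removes leakage, but cannot restore transport that never occurred. Hence T(water) = 0 does not imply T(DMSO) = 0, and the latter must be measured. Begin with a 5 mM DMSO stock at 10 mol% relative to lipid.

Nor can the solvent dependence be borrowed, since laboratories obtain differing results. At a dose where T(DMSO) is clear, measure one compound in triplicate from DMSO, water and 95:5 water/ethanol, holding vesicle batch and stock concentration fixed and checking dissolution.

Sort the series from DMSO unless an aqueous T is at least as large, confirm aqueous zeros from DMSO, and quote solvent and concentration throughout.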